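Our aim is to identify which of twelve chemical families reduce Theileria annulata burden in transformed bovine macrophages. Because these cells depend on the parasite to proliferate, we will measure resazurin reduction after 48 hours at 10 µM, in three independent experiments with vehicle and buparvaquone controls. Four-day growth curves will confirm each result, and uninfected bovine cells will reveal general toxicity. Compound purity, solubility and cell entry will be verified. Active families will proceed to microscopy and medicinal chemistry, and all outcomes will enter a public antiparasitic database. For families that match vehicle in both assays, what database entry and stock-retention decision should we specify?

The entry depends on what a match to vehicle can exclude. Your purity, solubility and entry checks remove the usual chemical explanations for a false negative. A compound could reduce resazurin directly or alter host metabolism enough to mask inhibition, but the growth curves should expose that, assuming you count cells. Four days also gives slower effects some chance to appear.

That leaves the macrophage, which is serving as your parasite detector in both assays. It needs the parasite to keep dividing, but does its growth rate track how much parasite it carries? A schizont contains many nuclei and drives proliferation through host signalling pathways, which need not weaken in proportion to its size. A substantially smaller schizont might still supply enough signal. A compound could then lower burden while both resazurin and cell counts stay normal, and their agreement would offer little reassurance because they share the same assumption.

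Buparvaquone doesn't settle this, since it shows that severe parasite damage stops growth without showing that partial depletion would. The uninfected cells help interpret toxic hits, but say nothing about negatives. And because only active families reach microscopy, your workflow would never reveal such a miss. I can't say how likely it is among these twelve, but I'm confident the design cannot exclude it, and burden is your stated endpoint.

I would specify the entry as "No detectable effect on resazurin reduction at 48 hours or proliferation over four days in infected macrophages at 10 µM; parasite burden not determined," attached to the compounds actually tested. Retain all the stocks. With only twelve families, extend microscopy to the apparent negatives, counting schizont nuclei per cell and the fraction of cells infected at day four against both controls. Only if those also match vehicle should you record no burden reduction under these conditions and deprioritize the family.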